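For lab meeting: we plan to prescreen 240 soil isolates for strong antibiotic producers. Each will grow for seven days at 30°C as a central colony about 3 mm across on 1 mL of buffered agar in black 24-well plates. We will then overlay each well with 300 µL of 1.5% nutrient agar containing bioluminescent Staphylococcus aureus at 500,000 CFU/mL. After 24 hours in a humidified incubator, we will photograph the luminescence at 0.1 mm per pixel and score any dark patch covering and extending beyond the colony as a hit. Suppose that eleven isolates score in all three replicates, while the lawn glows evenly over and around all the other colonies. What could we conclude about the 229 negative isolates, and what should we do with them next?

Could the negatives simply reflect a failed assay? Eleven isolates scored three times out of three, so the format can reveal inhibition, and the glowing lawns show that the reporter survived pouring and had enough oxygen.

Could I be missing small zones? A 3 mm colony spans 3/0.1 = 30 pixels, so resolution is adequate. Requiring darkness beyond the colony might exclude borderline producers, but these lawns glow evenly even directly above the colonies, where exposure should be greatest. Scattered light could hide slight dimming, but hardly a broad dead zone.

Might an antibiotic have spread through the whole small well, leaving no contrast? Seven days allows considerable diffusion, but a strongly inhibitory concentration throughout would leave a dark well. Could arrested bacteria still glow? Perhaps faintly, but a sparse inoculum prevented from growing should look very different from a grown lawn.

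What, then, have I not tested? I have not tested whether these isolates would make antibiotics on another medium, at another age or alongside competitors. Nor would I detect compounds to which this reporter is insensitive, including those active only against fungi or Gram-negative bacteria. I therefore cannot call the isolates nonproducers.

Does that undermine the prescreen? No, because its job is to find strong activity under one practical set of conditions, and it has supplied eleven candidates. Repeating 229 consistent negatives in the same format would probably add little.

I would conclude that the 229 showed no strong, diffusible activity against this S. aureus strain under these conditions, and I am quite confident of that limited reading. I would keep them as frozen stocks, do no further screening on them now, and put the effort into the eleven hits.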